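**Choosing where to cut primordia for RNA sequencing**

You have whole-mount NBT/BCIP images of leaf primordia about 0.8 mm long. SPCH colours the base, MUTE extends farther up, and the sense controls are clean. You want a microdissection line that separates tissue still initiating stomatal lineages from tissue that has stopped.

**Likely problem:** Cutting at the edge of the purple zone may put SPCH cells in your supposedly negative fraction. Colour development can overlook isolated expressing cells, so the true domain may run well into MUTE territory.

**Remedy:** Remap sibling primordia before cutting.

1. Hybridize DIG probes for each gene on separate samples, including sense controls.
2. Wash, quench with hydrogen peroxide and block.
3. Apply mouse anti-DIG, then peroxidase-conjugated goat anti-mouse, washing after each.
4. Develop with Alexa Fluor 488 tyramide. This amplification is the essential change.
5. Clear for two days in ClearSee with 1% Calcofluor White, then collect confocal stacks over the full length.
6. Record epidermal cells holding clustered dots, dividing each cell's distance from the base by primordium length.

**Decision:** Cut beyond the most distal SPCH cells seen across your samples. If they reach the tip, this stage offers no SPCH-free fraction.

**Caution:** Do not simply add a fixed margin to the purple edge. Evidence for the discrepancy is narrow and qualitative, and your two maps may turn out to agree.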